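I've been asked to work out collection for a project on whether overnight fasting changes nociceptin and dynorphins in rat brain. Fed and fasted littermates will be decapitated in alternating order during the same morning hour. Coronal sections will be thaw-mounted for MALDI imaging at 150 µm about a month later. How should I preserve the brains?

Daily rhythms would be most people's first worry, but both groups share the same hour.

What bothers me is that the molecules I want will remain in their original, reactive surroundings. Unless something ends the chemistry, a stored sample moves away from its starting composition, and cold may only delay it. I think of purified proteins whose single and paired forms, carefully separated, turn back into mixtures in the refrigerator.

My version of that drift is enzymatic and runs one way. Peptidases will cut peptides until the brain freezes, and probably resume when a section thaws onto its slide. Dynorphins would read low, their fragments high, and nociceptin could be missing from both groups, hiding any effect of fasting.

I couldn't have deduced the speed, but snap-freezing even at one minute is known to be inadequate for these peptides. So I'll bring a conductive stabilizer to 95 °C beforehand, load each brain whole and fresh, evacuate the holder, and start heating at the same delay, within a minute of decapitation. I'll use the structure-preserving program and accept the slight flattening, which is harmless at 150 µm. Only when the cycle has finished, with the core heated, will I freeze the brain and store it at −80 °C.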